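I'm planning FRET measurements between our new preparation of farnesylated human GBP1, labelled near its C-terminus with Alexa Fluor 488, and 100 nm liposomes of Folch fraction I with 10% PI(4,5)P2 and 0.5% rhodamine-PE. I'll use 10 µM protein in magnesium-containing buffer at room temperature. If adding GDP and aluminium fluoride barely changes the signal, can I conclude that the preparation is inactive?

You would be judging activity by only one of its possible outcomes. An activated protein that can tuck its anchor among its neighbours needn't enter a bilayer, and a membrane proximity assay will then make vigorous assembly look like no response. For GBP1, the unseen outcome is a soluble polymer that keeps your donor away from the rhodamine. You might throw out perfectly good protein.

On Folch fraction I, active GBP1 can end up chiefly in free discs and stacks. Your PI(4,5)P2 won't ensure binding, nor would phosphatidylserine, whereas brain polar lipid extract or Folch with 25% cholesterol supports it. Why is an open question, and the record across labs is mixed, so try the comparison yourself.

Run polar extract beside your mixture, both at 0.5 mg/ml. Excite at 495 nm, subtract directly excited acceptor emission, and calculate I590/(I590 + I520) before and 10–15 minutes after activation. Dilute each tenfold for negative staining, along with a liposome-free reaction. Discs between bare vesicles would show that the protein assembles, and a FRET rise with fringes on polar extract would show that it binds. Suspect the preparation or the activation mix only if you find neither polymers nor coats.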